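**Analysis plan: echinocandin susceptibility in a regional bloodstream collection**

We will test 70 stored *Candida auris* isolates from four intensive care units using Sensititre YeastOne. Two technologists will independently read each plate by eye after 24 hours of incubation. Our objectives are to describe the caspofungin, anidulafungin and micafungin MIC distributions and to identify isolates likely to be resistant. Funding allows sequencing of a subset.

Caspofungin rows that stay entirely pink will be read with a magnifying mirror, taking the lowest concentration showing roughly 50% less growth than the control, regardless of color. Inhibited wild-type cells can still convert the dye and mimic resistance. Results will be off-scale only when that reduction is absent.

All remaining caspofungin rows, and both other echinocandins, will be read by color. Anidulafungin or micafungin above 0.25 mg/L will trigger *FKS1* sequencing. Because these off-label rules rest on limited evidence, we will validate them against genotype and reference microdilution.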